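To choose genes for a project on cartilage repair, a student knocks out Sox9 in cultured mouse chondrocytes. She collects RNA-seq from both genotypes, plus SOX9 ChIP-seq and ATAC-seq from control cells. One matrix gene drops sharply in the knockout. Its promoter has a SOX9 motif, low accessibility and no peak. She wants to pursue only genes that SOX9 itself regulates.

**1. Should she discard this gene?**

No. She should record it as possibly direct, with binding unconfirmed. For some mammalian factors, conventional ChIP misses occupied sites mainly in closed chromatin. Whether SOX9 behaves this way needs checking, and the function of such sites is largely untested. She can compare accessibility at independently mapped sites that her ChIP detects and misses.

**2. Would someone else's ChIP settle the matter?**

A convincing peak over the motif in comparable cells would make the gene likely direct, so she should look there first. Another blank would leave the question open, since both experiments could fail at the same site.

**3. What would provide independent evidence?**

Bound proteins change where UV creates pyrimidine dimers. Provided the motif contains adjacent pyrimidines, she can map dimers in irradiated cells and irradiated naked DNA by replicated CPD-seq with targeted capture. After normalizing to total dipyrimidine reads, she should seek enhanced or suppressed damage at the motif that vanishes in the knockout. This demonstrates occupancy without antibodies or crosslinking. Mutating the motif then tests regulation.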